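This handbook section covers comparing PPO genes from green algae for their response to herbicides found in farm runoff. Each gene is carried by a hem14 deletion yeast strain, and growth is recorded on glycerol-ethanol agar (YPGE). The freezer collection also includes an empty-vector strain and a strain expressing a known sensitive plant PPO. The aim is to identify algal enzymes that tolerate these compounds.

Establish a separate pH and dose for every herbicide before comparing genes.

1. Prepare YPGE at pH 3 and pH 6, since acidity strengthens saflufenacil but weakens carfentrazone. Add acid after autoclaving and cooling to protect the agar.
2. From 100 mM DMSO stocks, begin with saflufenacil at 500 µM (pH 3) and carfentrazone at 100 µM (pH 6), watching for precipitate. Modest doses can leave everything growing, because cells may need 200–600 times the enzyme IC50.
3. Include herbicide-free plates with matching pH and DMSO. Only the empty-vector strain should fail, confirming that growth depends on PPO.
4. Run the sensitive reference through twofold dilutions at both pH values, and adopt conditions that almost stop it. The starting values come from one plant enzyme and may not transfer.
5. Score about four biological replicates per algal gene against their matched controls, since baseline growth can differ.
6. Move any compound that spares the reference to an enzyme assay. Fomesafen can spare yeast at either pH despite strongly inhibiting PPO, so those colonies cannot establish tolerance.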